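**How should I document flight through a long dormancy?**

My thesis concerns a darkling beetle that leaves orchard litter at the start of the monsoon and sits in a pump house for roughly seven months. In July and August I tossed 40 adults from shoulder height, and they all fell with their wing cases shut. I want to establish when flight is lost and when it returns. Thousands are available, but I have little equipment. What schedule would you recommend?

**Best answer**

Change the test before you plan the schedule, because you have not yet shown that flight is lost. A dormant darkling beetle can be fully able to fly and make no response to a toss. Lamps and food may be ignored too. Your beetles shelter from rain, however, and the urge to escape wetness can persist in dormancy. Give them wet footing and no path out.

1. Lay an earthen tile in a plastic tray and pour in water until the tile is half covered. Its upper face should be wet but above the waterline. Make sure water surrounds it, since contact with a wall lets them leave on foot.
2. Run a pilot with dormant animals, tossing one group and putting another on the tile. Flight in either demonstrates ability. There is no accepted observation period, so time the departures and set yours comfortably longer than the slowest.
3. For each census, collect about 20 adults at random, set them on the tile, and leave them alone for that period.
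4. Enter those that fly off as "able to fly" and those that stay as "no flight shown." Give beetles that go into the water their own column.
5. Do this monthly until after the cluster wakes, with the same duration, water depth and time of day. Report how many flew out of how many you tested.

One departure may set off others, so run beetles singly if your analysis needs independent observations. If none leave, try the apparatus on active adults when you have them, and try a different escape stimulus. Only dissection justifies saying that the muscles have degenerated, which does happen in some diapausing beetles.

Your pilot matters because the method rests on qualitative evidence from a single tropical species. State in the thesis that it measures takeoff rather than endurance and may miss some capable fliers.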